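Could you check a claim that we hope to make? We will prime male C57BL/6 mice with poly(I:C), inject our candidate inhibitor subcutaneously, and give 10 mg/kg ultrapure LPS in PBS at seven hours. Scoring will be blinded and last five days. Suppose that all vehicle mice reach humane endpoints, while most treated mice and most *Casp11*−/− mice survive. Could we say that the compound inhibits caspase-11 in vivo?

Your argument rests on a treatment resembling a deletion. But when an effect depends on several components together, losing any one looks much like losing another, so resemblance cannot identify which was hit.

At your dose, those components can include both caspase-11 and the surface LPS receptor TLR4. A compound that never touches the caspase could produce exactly your curves by blocking the receptor. You could claim protection from LPS, but naming the target would overstate the evidence.

Although poly(I:C) supplies caspase-11 without help from TLR4, it doesn't free the lethal response from TLR4 unless the challenge is high. Titrate your lot around 25 mg/kg, treating that as a provisional figure, and use the lowest dose at which primed *Tlr4*−/− mice consistently succumb. Confirm that *Casp11*−/− mice still fare better, though perhaps only one in four will live, and expect a selective inhibitor to match them at best. Protection that persists in *Tlr4*−/− mice would exclude the receptor as the sole explanation. Add a binding or enzyme assay to distinguish caspase-11 from downstream targets.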